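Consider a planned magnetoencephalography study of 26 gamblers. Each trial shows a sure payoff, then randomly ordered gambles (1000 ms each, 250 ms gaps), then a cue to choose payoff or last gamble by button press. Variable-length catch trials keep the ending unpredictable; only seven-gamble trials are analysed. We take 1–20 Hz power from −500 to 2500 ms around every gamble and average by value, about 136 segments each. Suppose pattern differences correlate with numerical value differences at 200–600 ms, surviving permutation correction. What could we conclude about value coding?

My first thought is about the button press, because the long segment around the last gamble includes the response, and higher values will be accepted more often. Could movement produce the value correlation? It would have to differ systematically with value and appear at 200–600 ms. The cue arrives at about 1250 ms and the press comes later still, so execution falls well outside that window. Power estimation can smear activity backwards at the very lowest frequencies, but only one segment in seven belongs to a final gamble. Random ordering also means that the eventual choice is essentially unrelated to the values of the other six, so any contamination of their segments adds noise.

Could people be preparing a response earlier? They might form a provisional preference for each gamble, but with the ending unpredictable, they have little reason to ready a press within a few hundred milliseconds of every one. To explain the result, that preparation would have to be early, repeated and graded enough to dominate the patterns. I think that is unlikely, and a provisional preference would itself depend on having evaluated the gamble.

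I also wonder about overlap, since each segment contains neighbouring gambles. Their values are randomly ordered, however, so across roughly 136 segments their contributions should be nearly the same in every value average. They would not generate an orderly relationship with the current gamble's value.

I would conclude that, in these gamblers, 1–20 Hz activity carries graded information about gamble value at roughly 200–600 ms, with closer values producing more similar patterns. This happens during viewing, before a choice is requested, and the button press is not a likely explanation. The conclusion concerns numerical value as displayed in this task, and does not establish that the code represents subjective utility or drives the choice.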